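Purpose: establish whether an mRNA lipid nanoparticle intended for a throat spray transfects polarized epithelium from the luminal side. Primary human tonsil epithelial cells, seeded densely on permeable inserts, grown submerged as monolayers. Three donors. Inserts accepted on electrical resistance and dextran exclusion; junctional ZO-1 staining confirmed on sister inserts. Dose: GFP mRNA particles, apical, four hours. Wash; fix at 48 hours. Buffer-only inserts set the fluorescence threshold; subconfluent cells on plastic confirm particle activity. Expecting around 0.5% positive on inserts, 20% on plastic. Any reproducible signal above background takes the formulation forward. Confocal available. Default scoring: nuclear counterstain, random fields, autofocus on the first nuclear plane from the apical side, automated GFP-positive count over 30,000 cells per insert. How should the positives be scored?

At 0.5% of 30,000 cells, I expect about 150 positives per insert, so counting error is around 8%, which is fine. Buffer-only inserts cover autofluorescence, plastic covers inactive particles, and three donors address reproducibility. Resistance and dextran exclusion rule out gross leakiness.

Those barrier tests describe the sheet as a whole, though, and my signal comes from one cell in 200. Could that cell be something other than a polarized member of the monolayer? Tonsil epithelium naturally stratifies, and dense seeding can leave cells sitting on top or being extruded. They would be bathed in particles without affecting resistance, and ZO-1 on sister inserts says nothing about which cells turn green.

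If such cells transfect like those on plastic, at 20%, they need make up only 2.5% of the counted population to supply the entire expected signal. Autofocus on the first apical nuclear plane would preferentially select them. Their GFP would be real, exceed the buffer threshold and could recur in every donor. The default could therefore advance a formulation that never transfects polarized cells.

Would focusing lower solve it? Not reliably, because a bright overlying cell could lend its signal to the nucleus beneath. I need each positive cell's position and junctions, which also lets me spot cells beside small gaps or the rim, where basolateral membrane may be exposed. Confocal inspection of about 150 candidates per insert is manageable. Position at 48 hours won't prove polarity during dosing, but it tests the main alternative explanation.

I'll score from confocal z-stacks of random fields, spanning the membrane to above the highest cells, with nuclei and ZO-1 stained on the dosed inserts themselves. Automation can find candidates using the buffer threshold. A candidate counts only if orthogonal views place its GFP and nucleus within the intact monolayer, with an apical ZO-1 ring shared with its neighbors. Overlying, extruding and gap- or rim-adjacent positives get a separate tally, and the denominator is integrated cells only. The formulation goes forward if those integrated positives reproducibly exceed identically scored buffer controls across the three donors.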